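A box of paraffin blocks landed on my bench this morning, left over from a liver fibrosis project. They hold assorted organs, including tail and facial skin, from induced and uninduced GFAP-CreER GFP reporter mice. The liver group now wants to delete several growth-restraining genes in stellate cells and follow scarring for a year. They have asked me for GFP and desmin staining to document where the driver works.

Desmin will show stellate cells, but a year-long experiment could be cut short by skin tumors. One GFAP-CreER line reaches a small minority of cutaneous endothelial cells. Removing Pten and Trp53 leaves this hidden, whereas removing Ptpn12 as well gives almost every mouse angiosarcoma. Our line and genes may differ, so I should look directly. I will cut the skin blocks too, pair GFP with CD31, and work vessel by vessel through thousands of lining cells, using uninduced tissue for comparison. Even a handful of confirmed double-positive cells belongs in my report.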